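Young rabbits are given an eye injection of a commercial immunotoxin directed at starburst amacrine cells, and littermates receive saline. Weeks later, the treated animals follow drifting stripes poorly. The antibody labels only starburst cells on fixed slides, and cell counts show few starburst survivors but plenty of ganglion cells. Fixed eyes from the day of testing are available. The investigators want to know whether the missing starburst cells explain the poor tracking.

Each class's treated density equals its control density times its surviving fraction, so loss = 1 − (treated density / control density). Survival depends on uptake and vulnerability during life, which fixed staining cannot measure. Every class's loss is therefore a separate unknown, and horizontal cell loss could equal the target's.

It follows that every layer needs counting. Stain eccentricity-matched vertical sections for ChAT and calbindin, verifying the labeling in control rabbits, and count horizontal cells separately. Whether rabbits suffer such damage is uncertain. If another class is substantially depleted, attribute poor tracking only to the treatment.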